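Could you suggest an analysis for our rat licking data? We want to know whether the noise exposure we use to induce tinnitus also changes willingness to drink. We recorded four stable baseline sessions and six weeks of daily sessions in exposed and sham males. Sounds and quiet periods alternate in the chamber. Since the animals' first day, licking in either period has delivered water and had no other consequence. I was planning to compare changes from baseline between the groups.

Your planned comparison is appropriate. Baselines become misleading in a related task, where rats learn to avoid licking in silence because of shock and are then tested with the shock removed. Their suppression fades, and even controls appear to have tinnitus. Daily testing in that task requires keeping the same mild, intermittent, capped shocks. Your rats have always been free to drink in both periods, so they have no learned suppression to lose, and there is no reason to add shock.

1. Calculate licks per minute for each session, separately for sound and quiet.
2. Average the four baseline sessions for each rat.
3. Subtract that value from each of its weekly means.
4. Fit those changes with group, week and their interaction as fixed effects and rat as a random effect.
5. Report the exposed-minus-sham differences with confidence intervals, and check body weights, water access and spout flow for alternative explanations.

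Interpret the outcome as a change in drinking behavior. It does not tell you which rats have tinnitus.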